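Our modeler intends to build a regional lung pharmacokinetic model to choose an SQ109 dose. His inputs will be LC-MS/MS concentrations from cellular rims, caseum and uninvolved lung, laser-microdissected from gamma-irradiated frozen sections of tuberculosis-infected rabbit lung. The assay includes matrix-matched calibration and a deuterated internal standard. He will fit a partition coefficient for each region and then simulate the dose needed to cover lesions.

The model would mistake a measurement gap for poor penetration. Despite those standards, microdissection puts SQ109 around tenfold under homogenates in cellular lesions and 2.5-fold under in uninvolved lung, skewing their relative coefficients about fourfold. The gap is still unexplained and survives careful handling.

Before fitting, he should multiply each region's data by its own ratio of homogenate to microdissected concentration, using anatomically matched, unirradiated tissue from the same rabbits. Caseum lacking homogenates can take the cellular lesion factor, which may not suit it. He should vary that factor over plausible values and recommend a dose only if it holds throughout.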